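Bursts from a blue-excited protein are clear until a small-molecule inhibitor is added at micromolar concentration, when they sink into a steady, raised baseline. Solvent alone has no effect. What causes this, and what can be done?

The inhibitor, or an impurity in it, is most likely fluorescent. At micromolar concentration, hundreds to thousands of molecules occupy the focus, so even weak emission buries single bursts. Measure the inhibitor alone in buffer: a steady signal proportional to concentration confirms it.

- Use the lowest concentration that saturates binding. Ten times Kd gives about 90% occupancy. Titrate to check that the lower dose still gives the full effect.
- Record its emission spectrum, and choose a narrower bandpass if it differs from your dye's.
- Try a purer lot or a chemically unrelated inhibitor.
- With pulsed excitation, gate out early photons if its lifetime is much shorter than your dye's.

If those fall short, relabelling for green or red excitation is the most dependable fix, once you have checked the inhibitor at that wavelength. Background subtraction, done separately for each dose and channel, corrects intensities but cannot remove the added noise.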